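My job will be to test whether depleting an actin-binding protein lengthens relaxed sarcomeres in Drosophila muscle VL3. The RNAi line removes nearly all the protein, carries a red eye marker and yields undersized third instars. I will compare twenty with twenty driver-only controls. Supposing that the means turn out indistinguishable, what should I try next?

Weak knockdown would be everyone's first guess, but almost no protein remains. More interesting is that my groups are unequal in something else that could move the number. Such a passenger trait adds its own effect, creating a difference or cancelling one. In eyeblink training, stray lid movements form more of a weak learner's responses, so a mouse's timing score partly reports how well it learned.

My passenger is body size. Smaller larvae can have shorter sarcomeres, which could offset real lengthening and make me abandon a good candidate. More unselected larvae would only preserve the bias.

Since other labs' findings conflict, I'll first plot sarcomere length against attachment-to-attachment length within each genotype. Then I'll collect similarly sized larvae, none carrying the sarcomere-shortening Tubby marker, and compare per-larva VL3 means within a preset window, 400–500 µm if both groups cover it. I'll check that fibre lengths balance inside it and report exclusions. If lengthening emerges, I'll measure crawling before calling it direct, because reduced contraction can have the same effect.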